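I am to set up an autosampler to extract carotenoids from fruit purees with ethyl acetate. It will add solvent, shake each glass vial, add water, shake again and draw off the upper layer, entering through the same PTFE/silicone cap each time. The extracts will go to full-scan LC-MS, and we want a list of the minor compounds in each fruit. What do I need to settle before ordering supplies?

Most people would first banish plastic tubes and trust the cap's inert face. That falls short in robotic lipid extraction with methyl tert-butyl ether (MTBE), where repeatedly pierced, vortexed PTFE/silicone septa release intense polysiloxane peaks. Unbacked PTFE discs lower them more than 100-fold. This is established for one robot with MTBE, methanol and water, so I must test ethyl acetate myself.

I will take blanks through every puncture and shake, some under our caps and some under plain discs. Then I will compare the polysiloxane series, whose members are 74.019 Da apart.

Discs would bring two more jobs. Blunt needles occasionally core them, so I would fit a conical side-port needle, which works consistently on qualitative evidence. They also do not reseal, so I would add labeled standards beforehand, hold waiting vials at 4°C and weigh a pierced vial of solvent across my longest wait.

If both blanks are low, our caps stay. If both are high, I examine the solvents, other vials and LC system. If discs lower the peaks sharply, I order discs and the needle.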